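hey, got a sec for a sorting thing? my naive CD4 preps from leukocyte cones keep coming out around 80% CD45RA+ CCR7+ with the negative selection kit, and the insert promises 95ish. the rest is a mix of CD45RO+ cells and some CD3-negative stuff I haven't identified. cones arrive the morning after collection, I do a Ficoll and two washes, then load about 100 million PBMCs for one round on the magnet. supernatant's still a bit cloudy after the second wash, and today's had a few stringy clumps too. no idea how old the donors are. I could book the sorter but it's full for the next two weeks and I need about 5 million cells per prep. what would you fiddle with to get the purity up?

I'd clean up the input first. Cloudiness suggests platelets, and strings mean DNA from dying cells, probably overnight granulocytes.

1. Add two or three spins at 120 to 200 g for 10 minutes, brake off, until the supernatant clears.
2. Treat with DNase I (100 µg/mL, 15 minutes, with magnesium and no EDTA), wash and filter at 40 µm.
3. Recount so you don't overload the reagents, and repeat the magnet step. Start with 150 million PBMCs, scaling reagents, to cover losses.

Stain for CD41, CD235a, CD15 and CD14 to identify the CD3-negative material. If it's red cells, add a lysis step. If CD45RO+ cells persist in certain donors, they're probably memory-rich, so follow with CD45RO bead depletion. Book the sorter as a fallback, since pre-enriched cells sort quickly.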